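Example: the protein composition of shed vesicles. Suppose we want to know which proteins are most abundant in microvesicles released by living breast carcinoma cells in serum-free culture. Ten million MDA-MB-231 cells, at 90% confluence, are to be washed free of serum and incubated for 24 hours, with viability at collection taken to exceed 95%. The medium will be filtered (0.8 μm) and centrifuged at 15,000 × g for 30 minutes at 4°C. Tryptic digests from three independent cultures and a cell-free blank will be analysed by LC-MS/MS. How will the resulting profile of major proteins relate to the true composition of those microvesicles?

The protein starts in cells, of which a few are dying, so apoptotic material could accompany the microvesicles. As a rough estimate, 2% dead cells would hold 40 μg of protein, against several micrograms or more of vesicles. Around a tenth of that would have to reach the pellet to rival the vesicles. However, most remains in corpses and micrometre-sized bodies retained by the filter, or leaks out and stays soluble. Recovery nearer 1% would add minor identifications without replacing the leading ones, although prominent histones would warrant a closer look.

Filtration also removes the largest microvesicles, while centrifugation leaves most exosomes and some small microvesicles behind. This narrows the size range, but the major membrane and cytoskeletal proteins should be broadly shared across it. Secreted proteins and residual serum largely leave with the supernatant, and the blank identifies reagent contaminants.

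At digestion, large proteins yield more peptides and hydrophobic membrane proteins fewer, so ranking requires a size-adjusted measure such as iBAQ.

The profile should therefore be a broadly faithful, semi-quantitative picture of the major proteins in microvesicles below about 0.8 μm, probably featuring actin and its partners, annexins and glycolytic enzymes. Close rankings and trace identifications will be less secure.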